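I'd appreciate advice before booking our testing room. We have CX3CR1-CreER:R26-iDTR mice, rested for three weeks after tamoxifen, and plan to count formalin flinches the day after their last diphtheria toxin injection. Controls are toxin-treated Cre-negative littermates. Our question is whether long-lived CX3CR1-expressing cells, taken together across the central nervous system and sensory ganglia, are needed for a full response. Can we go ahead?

Flinch counts on that day come from animals lacking both microglia and ganglion macrophages, since both remain toxin-sensitive after the rest period. This confounds experiments that credit microglia alone, which should wait for ganglion recovery on day 3. Your question concerns the populations together, so losing both is the intended manipulation.

Go ahead on day 1. Check motor performance, score flinches blind against your littermate controls, and stain cord and ganglia to confirm that both were depleted. Report any reduction as the effect of removing the combined population.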